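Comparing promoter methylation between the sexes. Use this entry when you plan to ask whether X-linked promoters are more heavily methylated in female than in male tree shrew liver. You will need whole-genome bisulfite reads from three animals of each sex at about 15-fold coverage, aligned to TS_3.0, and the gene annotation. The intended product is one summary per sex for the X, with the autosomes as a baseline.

Assign each promoter's linkage from local DNA read depth before summarising methylation. TS_3.0 lists no Y, yet its X at about 4.54–6.14 Mb is male-only, probably misassembled Y. The first 3.1 Mb of chromosome 26 appears similar.

1. Calculate depth in windows, retaining uncovered sites. Requiring coverage in both sexes throws away the evidence, and the whole-X average looks normal.
2. Divide by each animal's autosomal depth, so that sequencing effort cancels.
3. Divide the female mean by the male mean. About two fits X-specific sequence, and about one fits autosomal or pseudoautosomal sequence.
4. Flag ratios below about 0.3 as candidate Y. This is a starting value for bisulfite windows, set above zero because mismapped reads can supply female coverage. A higher ratio does not exclude Y.
5. Confirm candidates by male-specific PCR, watching for primers that also amplify a similar X copy.
6. Remove misplaced blocks and their genes from both the X set and the autosomal baseline, because they represent neither. Then summarise the remaining promoters.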